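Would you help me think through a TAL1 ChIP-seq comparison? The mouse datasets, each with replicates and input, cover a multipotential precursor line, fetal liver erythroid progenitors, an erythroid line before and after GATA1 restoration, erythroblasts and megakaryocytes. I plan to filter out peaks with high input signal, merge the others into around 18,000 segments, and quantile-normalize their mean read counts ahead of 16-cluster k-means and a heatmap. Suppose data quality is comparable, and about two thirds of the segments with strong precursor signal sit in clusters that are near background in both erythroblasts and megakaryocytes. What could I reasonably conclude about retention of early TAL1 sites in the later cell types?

The choice of 16 clusters is somewhat arbitrary, and k-means will divide even continuous variation into tidy blocks, so it is worth asking whether your fraction depends on it. For that to happen, the clusters that look empty in the later cells would have to conceal many segments that are still well bound. That is unlikely here. Read counts cannot be negative, so a cluster averaging near background has little room for strongly bound members, and the heatmap would display them. Strong signal versus background is also the sort of large contrast that k-means separates readily. Using 12 or 20 clusters would merge or split groups and move some intermediate segments, shifting the fraction modestly without turning a majority loss into majority retention.

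Comparable data quality argues against poor detection in the later samples, and because you quantify signal across all merged segments, the result does not hinge on a peak narrowly missing a calling threshold. For a precise figure, you can count directly the precursor-bound segments that are near background in both later cell types.

You can reasonably conclude that most strong TAL1 sites in the precursor line, roughly two thirds, are not detectably retained in either erythroblasts or megakaryocytes. The remaining third or so keep some occupancy in at least one lineage. Taking the line as a model of the early state, TAL1 binding is extensively reorganised during differentiation, with only a minority of early sites carried forward.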